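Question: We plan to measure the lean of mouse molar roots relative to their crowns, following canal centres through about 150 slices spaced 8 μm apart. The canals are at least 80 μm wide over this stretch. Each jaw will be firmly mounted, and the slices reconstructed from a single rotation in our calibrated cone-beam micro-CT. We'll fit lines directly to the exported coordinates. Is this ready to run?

Best answer: Most people would ask about resolution, but ten voxels across a canal, at that sampling, is ample for locating its centre.

Following centres down a stack does resemble a risky measurement in serial block-face microscopy. There, each plane is acquired after another cut, and little displacements, probably from the blade, can mount up into a false lean. That requires the planes to be acquired or positioned one after another, so that each can inherit an offset and add to it.

Your slices are all computed from the same projections of an intact jaw, on one coordinate grid. Nothing is cut, advanced or stitched between the first slice and the last, so there is no step at which such offsets could accumulate.

Go ahead with the scan, and fit the lines to the exported coordinates as planned.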